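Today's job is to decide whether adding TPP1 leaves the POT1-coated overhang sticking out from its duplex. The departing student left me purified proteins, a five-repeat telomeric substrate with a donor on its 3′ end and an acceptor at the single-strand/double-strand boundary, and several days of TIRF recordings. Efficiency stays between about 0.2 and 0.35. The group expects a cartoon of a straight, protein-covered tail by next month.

The cartoon makes a claim about the whole tail, but these recordings measure one distance. If the end swung back and met the helix half a turn from the boundary, it could stay far enough from the acceptor to give only small ripples. Relocating the dye by four or five base pairs carries it about 1.5 nm along and almost around to the other side, a big change for a signal governed by the sixth power of distance.

So I need three substrates with the same donor and with acceptors at about 0, 4 and 8 base pairs from the boundary. I will image them side by side, bare and loaded, with exposures no longer than 100 ms. Then I will read hundreds of trajectories from each, since visits could last under a second and appear in a minority of molecules. I will count the dynamic ones and compare how high they climb.

If excursions appear, I must see that they outlast a washout and ignore protein concentration, and that the complex withstands competitor DNA. If every position stays quiet, extension is better supported, although faster motion or approaches to other sites remain possible.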